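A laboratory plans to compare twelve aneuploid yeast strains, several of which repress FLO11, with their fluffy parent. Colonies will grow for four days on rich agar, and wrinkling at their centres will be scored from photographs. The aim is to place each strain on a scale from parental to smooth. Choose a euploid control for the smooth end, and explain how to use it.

Model answer: The customary choice, flo11Δ, uses a whole-gene deletion to represent one missing trait. Such changes can have extra effects that are mistaken for the intended one, as when replacing a cysteine in bacterially made AMPK also removes a phosphate that supports the enzyme's drug response. Deleting FLO11 does alter many transcripts, probably through feedback, and would overstate how much expression depends on smoothness.

That error requires attributing some downstream response to shape. Here, shape itself is the measurement, and a smooth centre gives the same score whatever the cells are transcribing.

I would therefore use flo11Δ in the parental background. I would grow all strains on one batch of plates, photograph them under identical lighting, and scale central wrinkling from zero for flo11Δ to one for the parent.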